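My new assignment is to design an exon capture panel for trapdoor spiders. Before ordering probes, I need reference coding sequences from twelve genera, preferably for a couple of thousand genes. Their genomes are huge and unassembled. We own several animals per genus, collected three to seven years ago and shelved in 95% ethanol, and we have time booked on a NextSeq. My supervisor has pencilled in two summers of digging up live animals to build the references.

Before anyone digs, I want transcriptomes from that shelf. The fieldwork assumes our animals have lost their RNA, but dehydration probably slows its decay, and an assembler only needs pieces that overlap. A few thousand common single-copy genes, with BUSCO recovery near 90%, is a reasonable target. Existing baits would only return loci already chosen, and genome skims would scatter exons among contigs.

I'll start with three animals, one from the earliest trip, leaving others as vouchers. Each gets blotted, powdered whole over liquid nitrogen, and extracted in 900 µl of TRIzol plus 8 µl of glycogen, scaled up for bulky females. I'll choose extracts by their full Bioanalyzer profiles, because a natural 28S break can spoil the integrity score. Then come low-input cDNA amplification, Nextera XT libraries and paired-end reads. After assembly and removal of prey and microbial sequences, orthologs shared across genera become my probe candidates.

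I can't predict how many extracts will fail, so I'll reserve spares. Only genera that fail repeatedly justify a field trip.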